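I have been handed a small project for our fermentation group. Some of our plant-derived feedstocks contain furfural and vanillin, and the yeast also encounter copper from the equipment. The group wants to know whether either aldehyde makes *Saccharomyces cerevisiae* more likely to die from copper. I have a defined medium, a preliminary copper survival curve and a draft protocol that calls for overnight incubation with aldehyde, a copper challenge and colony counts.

The draft assumes that an aldehyde needs a head start to weaken the cells. I cannot assume that, because timing can change the direction of the effect. In *Mycobacterium tuberculosis*, methylglyoxal increases copper killing when the two are added together, yet appears to protect when given beforehand. Para-hydroxybenzaldehyde does the opposite, sensitizing when given a day early and seeming to protect when given with the metal.

That evidence covers two compounds in one bacterial strain background, and the protection is unquantified. It cannot tell me which schedule suits yeast, so I need both for each aldehyde.

First, I will find doses of furfural and vanillin that leave colony counts unchanged over the longest planned exposure.

Next, I will split one washed culture into two arms. The first gets aldehyde 24 hours before copper. The second waits in the same medium and gets aldehyde at the moment copper goes in. Each arm needs its own untreated, aldehyde-only and copper-only wells, matched for time in the medium.

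I will use several copper concentrations around the partially lethal dose from our yeast curve, since that dose may shift. After the same copper exposure in both arms, I will plate from undiluted to about 10⁻⁶. Plating only for heavy killing could leave protected cultures uncountable.

For every compound, arm and copper level, I will work out:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

Values below zero indicate sensitization, and values above zero indicate protection. I need countable copper-only survivors, and I will enter empty plates as bounds set by the detection limit.

Finally, I will repeat with independent cultures to see whether the signs hold. Every result will go to the group with its schedule attached, and I will report no sensitization only after trying both.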